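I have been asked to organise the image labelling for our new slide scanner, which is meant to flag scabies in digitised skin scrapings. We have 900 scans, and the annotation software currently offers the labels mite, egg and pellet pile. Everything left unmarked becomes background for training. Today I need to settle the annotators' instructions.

What happens to a mite the scalpel has chopped up, or an egg that has hatched? With these labels it may become background, and I would be teaching the detector to ignore the only evidence on many positive slides. Imaging every field will not fix that.

I need two more labels, each with example pictures. "Mite fragment" will cover severed legs, mouthpart pieces and body pieces. "Eggshell fragment" will cover opened shells, halves, slivers and scraps, with the last two reviewed twice. I will then count positive scans with and without those labels.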